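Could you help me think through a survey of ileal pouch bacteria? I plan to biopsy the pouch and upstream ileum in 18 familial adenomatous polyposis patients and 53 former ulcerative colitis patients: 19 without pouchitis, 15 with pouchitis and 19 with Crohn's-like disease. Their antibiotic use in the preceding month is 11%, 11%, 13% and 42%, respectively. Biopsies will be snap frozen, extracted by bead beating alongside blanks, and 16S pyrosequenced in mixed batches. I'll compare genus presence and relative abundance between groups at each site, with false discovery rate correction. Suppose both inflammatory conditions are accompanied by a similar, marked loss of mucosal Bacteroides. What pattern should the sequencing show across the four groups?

A Bacteroides cell in pouch mucus meets air as soon as the forceps withdraw. It stops growing, but it tolerates brief oxygen exposure, and the minutes before freezing allow neither appreciable DNA loss nor overgrowth by its neighbours. Freezing may kill it, but its 16S genes survive, and its Gram-negative envelope opens readily during bead beating. The sequenced community should therefore resemble the one on the mucosa.

The cell's experience during the preceding month could matter more. Metronidazole can deplete Bacteroides directly, while ciprofloxacin reshapes its competitors, so treatment could imitate an effect of inflammation. However, exposure amounts to about two patients in each of the first three groups and eight of the 19 with Crohn's-like disease. At 13% against 11%, it cannot plausibly explain a marked loss in pouchitis. Even if antibiotics eliminated Bacteroides in every recent user, the excess exposure in the Crohn's-like group would lower its mean by only roughly a third relative to the uninflamed groups. That could deepen the apparent loss, but the 11 patients without recent exposure should still show the underlying depletion.

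The sequencing should thus divide the groups into two pairs. Bacteroides should be relatively abundant in familial adenomatous polyposis and in former ulcerative colitis without pouchitis, and markedly lower in both pouchitis and Crohn's-like disease, possibly somewhat lower still in the latter. It will also be detected less often in the inflamed groups wherever it falls below the sampling limit, and other genera will rise in proportion. The pattern should appear in the pouch, and in the upstream ileum to the extent that the loss extends there. Repeating the comparison without recent antibiotic users should preserve it, with less precision.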